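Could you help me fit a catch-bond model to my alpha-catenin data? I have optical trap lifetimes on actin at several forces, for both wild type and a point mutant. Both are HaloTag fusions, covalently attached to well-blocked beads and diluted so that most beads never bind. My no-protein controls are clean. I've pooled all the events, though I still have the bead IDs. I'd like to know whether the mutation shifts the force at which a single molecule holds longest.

Sort your events by bead before fitting, and remove lifetimes from beads that bound only once. Those may come from adsorbed catenin being pulled off the blocking layer, which adds an anchor failure rate to the rate you want. If your variants adsorb differently, that could resemble a mutation effect.

No-protein controls cannot detect this. For each variant, incubate ligand-free beads with the whole fusion, keeping everything else identical. Nobody has established how common the artifact is, so you need this measurement. If these beads bind twice, improve washing or require more events.

Recompute the active fraction as repeat binders over all beads tested, listing one-timers separately, and aim for about 0.1. Expect this fraction to change more than the pooled curves if good beads gave dozens of events each. The filter requires that catenin survives pulling and that you waited long enough, about six average intervals between events.

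Then fit only repeat binders that always released in one step. Bootstrap whole beads to get an interval for the difference in peak force.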